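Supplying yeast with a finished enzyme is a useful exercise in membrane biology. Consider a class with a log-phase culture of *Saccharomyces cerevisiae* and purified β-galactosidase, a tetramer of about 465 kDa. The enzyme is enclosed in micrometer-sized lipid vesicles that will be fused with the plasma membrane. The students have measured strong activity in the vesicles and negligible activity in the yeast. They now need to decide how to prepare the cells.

The usual preparation is to digest the wall, which costs time and leaves the cells fragile. That cost buys no demonstrated benefit when soluble protein is carried by the cell-penetrating peptide reagent Xfect. By that route, even β-galactosidase enters intact *S. cerevisiae* about as well as it enters spheroplasts, and effort is better spent on buffer and growth phase.

Here, however, delivery depends on vesicle fusion. The two membranes must touch, and the wall keeps vesicles of this size away from the plasma membrane. The class should therefore make spheroplasts as usual.

Wash the cells, suspend them in buffered 1 M sorbitol, and digest them with Zymolyase at 30°C. Follow the digestion by diluting small samples into water, where spheroplasts burst and turbidity falls. Once most cells are sensitive, collect them at low speed and wash them gently in sorbitol buffer. Carry out the fusion with osmotic support throughout, and include a mixture in which fusion is not induced to estimate the activity of vesicles that merely stick.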